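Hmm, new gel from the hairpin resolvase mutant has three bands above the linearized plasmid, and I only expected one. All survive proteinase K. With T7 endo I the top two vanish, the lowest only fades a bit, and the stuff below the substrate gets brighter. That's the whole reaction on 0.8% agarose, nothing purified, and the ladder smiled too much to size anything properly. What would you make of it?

My best bet is that the top two are branched, probably Holliday junctions, and the lowest is mostly unbranched. The brighter material below the substrate fits arms released by T7 endo I, although excess enzyme also nibbles ordinary DNA. Palindromic junctions from hyperactive TelA give mostly single arms even in short digests, as if all four strands were cut, and yours may do the same.

One upper band would be your expected junction between two linear molecules. The other could be the same junction with one partner still circular, or a complex of three molecules. The lowest is most likely nicked circle that escaped linearization, since T7 endo I cuts opposite nicks slowly. A linear dimer is the next candidate.

Run one more gel with untreated plasmid, nicked plasmid, a linearized no-protein control, and the reaction with and without a second restriction digest. If the lowest band matches the nicked circle and disappears on recutting, you just need a more complete digest. An upper band that collapses into its neighbour had a circular partner, while a linear dimer will run at twice the plasmid length. Anything in the no-protein lane comes from your substrate.

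Use fresh buffer at 2 to 3 V/cm, match the salt in ladder and samples, and stain afterwards. If all three bands persist, excise each, extract without heating, and try a short T7 endo I time course. Look for unit-length DNA and for arms matching the distances from the site to each end. Mostly single arms still fits a junction, provided they are absent from a mock digest and from nuclease-treated linear substrate.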